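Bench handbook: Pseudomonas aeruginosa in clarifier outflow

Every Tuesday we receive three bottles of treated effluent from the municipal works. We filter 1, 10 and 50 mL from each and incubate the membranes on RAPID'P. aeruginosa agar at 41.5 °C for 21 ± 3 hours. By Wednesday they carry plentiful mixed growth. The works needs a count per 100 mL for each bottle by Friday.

1. Select membranes bearing 10–80 colonies, so that colonies can be picked separately.
2. Mark everything blue, green or brown, including blends. This choice matters most, because effluent P. aeruginosa usually has a brown tinge. The manufacturer's blue to blue-green rule misses most of it and mainly selects other organisms.
3. Streak each marked colony directly onto fresh RAPID'P. aeruginosa agar, up to eight per plate, and incubate as before. Growth on a membrane does not prove that an organism can grow on the agar itself.
4. On Thursday, score streaks that have grown in a target colour. About a quarter of picks will fail, but almost all true P. aeruginosa regrow, so a few plates remove much of the false count.
5. Multiply the positive streaks by 100 and divide by the millilitres filtered. Allow that roughly a tenth may still be other species.
6. Check these proportions locally, since their basis is narrow. For several membranes, also streak every colony onto non-selective agar and identify it by MALDI-TOF. The failures should be almost entirely non-target organisms.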